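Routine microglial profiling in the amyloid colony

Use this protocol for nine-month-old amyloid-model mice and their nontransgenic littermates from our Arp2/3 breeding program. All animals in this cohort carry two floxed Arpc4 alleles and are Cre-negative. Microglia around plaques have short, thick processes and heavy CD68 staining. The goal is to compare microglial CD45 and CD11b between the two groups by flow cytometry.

1. Use the standard gates. Developmental Arp2/3 loss can produce CD11b-low microglia that remain CD45-low, but these mice have no Cre, so their floxed gene is intact.
2. Select live CD11b-positive, CD45-positive singlets and exclude Ly6C and Ly6G, which removes most monocytes and neutrophils.
3. Include both low and intermediate CD45 levels, because microglial CD45 often rises in amyloid disease.
4. Report both markers' intensities and the CD45-intermediate fraction per mouse, since cells far from plaques may change little. Run littermates in the same session to keep signals comparable.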